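Can waiting longer make a strong effect look weaker?

On a cut Arabidopsis stem, one bud can hold another back for days. In some lines the leader then stops, for reasons unknown, and the second draws level. Their final lengths suggest that they hardly competed.

In a mixed culture of mouse embryonic stem cells, potent differentiation factors act within a day. Cells carrying them then divide slowly and die more often, so a harvest several days later is short of the strongest hits. In both cases, later events erase an early contrast.

Exercise

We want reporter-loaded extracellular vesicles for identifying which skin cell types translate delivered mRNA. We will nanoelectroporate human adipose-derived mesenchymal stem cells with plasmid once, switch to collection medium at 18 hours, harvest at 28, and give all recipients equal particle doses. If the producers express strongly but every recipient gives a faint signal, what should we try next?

Solution

This plan also starts a process and samples only its aftermath, when an early surge may be spent. Well-loaded vesicles, like the strongest hits, are scarce in the late sample. Recipients would get little message and be wrongly scored as poor at using it.

Work on the harvest first. These producers put most mRNA into vesicles around 8 hours, when cellular mRNA also peaks. Particle release peaks near 12 hours, and loading falls even as expression and secretion continue. Collect with replacement every 4 hours from poration to 32 hours, measure copies and particles, and pool the fractions up to the point where copies tail off, initially 0–16 hours. Confirm full-length transcript in that pool, then retest the recipients.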